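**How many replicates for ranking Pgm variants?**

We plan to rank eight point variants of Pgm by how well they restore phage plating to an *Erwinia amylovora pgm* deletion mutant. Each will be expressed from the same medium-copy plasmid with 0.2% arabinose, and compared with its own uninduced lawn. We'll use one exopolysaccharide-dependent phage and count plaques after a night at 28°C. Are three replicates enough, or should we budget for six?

**Best answer**

Settle the baseline before the number. Your treatment changes two things together, the protein and the means of turning it on. When the means has its own effect, every sample inherits it, and replication only measures the error more precisely. Fly geneticists meet this when RNA hairpins raise the activity of the energy sensor AMPK even without a target gene, possibly by occupying the silencing machinery. A second hairpin just repeats the artifact.

Here all eight variants get the same sugar. If your phage responds to it, dead variants will look functional and the ranking will be compressed.

Arabinose can reopen the *pgm* mutant to some phages with no complementing gene present. The route is unknown, and neither a metabolic map nor a negative exopolysaccharide assay excludes it. Spend your first plates on wild type, empty-vector mutant and mutant with normal *pgm*, each with and without arabinose. If the empty vector allows full plating on arabinose, move the variants to the native promoter. Otherwise, include it in every run, score each variant's gain over it, and choose the replicate number from the scatter in that gain.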